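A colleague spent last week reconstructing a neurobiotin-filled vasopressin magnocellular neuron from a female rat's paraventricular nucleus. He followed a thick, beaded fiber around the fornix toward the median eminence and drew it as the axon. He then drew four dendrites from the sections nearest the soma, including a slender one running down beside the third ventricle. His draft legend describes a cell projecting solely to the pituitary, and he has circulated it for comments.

Follow all four "dendrites" to their ends before naming them. Such cells can give off several axon-like processes from the soma or proximal dendrites, so finding one does not identify the others. Start with the slender fiber, because medial axons can descend beside the ventricle toward the suprachiasmatic nucleus.

Call an independent process axon-like if it runs far without tapering, branches widely into fine beaded threads, or contains vesicular glutamate transporter 2. Look also for a second main axon and for collaterals off the first. Short beaded dendritic appendages should stay unclassified. Confirm each origin through focus at 100×.

The word "solely" needs a wider search. Screen alternate sections until label ends, then those between, including the preoptic area, amygdala and lateral habenula. Staining may stop at a myelinated tract and return farther on, and any such link should be shown as inferred.

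The revised legend should list minimum counts of independent origins, collaterals and ambiguous processes separately. Evidence for extra axons remains modest, and retracing may still reveal only one.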